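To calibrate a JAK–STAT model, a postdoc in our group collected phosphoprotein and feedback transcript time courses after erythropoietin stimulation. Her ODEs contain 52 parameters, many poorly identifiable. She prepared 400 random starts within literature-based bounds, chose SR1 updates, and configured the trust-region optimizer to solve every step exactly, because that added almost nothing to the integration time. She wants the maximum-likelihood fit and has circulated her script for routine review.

Her cost estimate is sound, but a better solution to the subproblem need not be a better step. With approximate Hessians, exact solving generally produces fewer successful starts per gradient evaluation than searching the gradient–Newton plane. It probably gives curvature errors more influence, and SR1's negative eigenvalues are often poor guides.

The main revision is therefore to replace the step routine. From gradient g, she should collect in v the distance from each parameter to the finite bound in its downhill direction. With Hessian approximation B, she then defines D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

One direction is ĝ. The other is −H⁺ĝ, computed through SVD least squares to tolerate singularity, or the eigenvector of the most negative eigenvalue when H is indefinite beyond roundoff. Orthonormalizing the pair gives Q, with a single column if they are parallel. Exactly minimizing ĝᵀQq + ½qᵀQᵀHQq, with ‖q‖ at most the radius, yields the step DQq.

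For steps that cross a bound, the routine should evaluate truncated, constrained gradient and reflected candidates, permitting multiple reflections, and select the largest predicted reduction. Anything predicted to worsen the objective is rejected. Her literature-based bounds should stay.

A secondary revision is to open with Gauss-Newton, accumulate BFGS in parallel, and hand over permanently after 50 successive iterations without a radius change. This helps on average but can backfire.

Neither the mechanism nor the solver ranking is settled, and labs disagree. She should run a subset of her starts through both solvers, recording how often H is indefinite and how often an actual-to-predicted decrease of 0.25 to 0.75 leaves the radius alone. Success means finishing within two negative log-likelihood units of the best combined result. She needs both total successes and successes per gradient evaluation, because fast failures are cheap. A clear win would justify restoring exact steps.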